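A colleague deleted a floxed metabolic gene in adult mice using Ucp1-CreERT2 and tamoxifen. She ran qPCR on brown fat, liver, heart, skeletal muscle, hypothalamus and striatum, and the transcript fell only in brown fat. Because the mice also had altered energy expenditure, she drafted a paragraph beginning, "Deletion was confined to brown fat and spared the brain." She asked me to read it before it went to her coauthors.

Her measurements are sound, but the sentence goes beyond them. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells while hypothalamus, striatum and peripheral organs show no change. Adding more likely organs would still miss that site, even with genomic PCR. A whole-brain sample would dilute it, since losing cells that supply 2% of a transcript shifts qPCR by only 0.03 cycles.

I advised her to let a reporter choose the tissues. She should cross this exact driver to Rosa26-tdTomato and match her experimental age, tamoxifen schedule and housing temperature. Cre-negative mice will show background fluorescence, and uninduced carriers will show leakiness. She should scan organs broadly under a fluorescence stereomicroscope, then cut sections to identify labeled cells, including sections through the ventricles with the choroid plexus intact.

Each positive site then needs separate dissection and PCR for her own recombined allele, or an in situ probe against the deleted exon, because reporters can recombine more easily than other loci. If her experiments involve cold, she should also measure the transcript in white fat afterward. Browning may leave it unchanged, since deletion needs Cre and tamoxifen together. Finally, she should ask whether the gene could affect energy expenditure from any additional site. If it could, she needs an independent driver or local deletion.

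Until then, I suggested this wording: "Target mRNA was reduced in brown fat but not detectably in liver, heart, skeletal muscle, hypothalamus or striatum. This line has been reported to recombine a reporter in a small fraction of choroid plexus cells, which we did not examine."

The driver remains highly selective for brown fat. The choroid plexus evidence is limited and qualitative, and it shows neither loss of her gene nor any physiological effect. If her gene is not expressed there, the caveat matters little.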